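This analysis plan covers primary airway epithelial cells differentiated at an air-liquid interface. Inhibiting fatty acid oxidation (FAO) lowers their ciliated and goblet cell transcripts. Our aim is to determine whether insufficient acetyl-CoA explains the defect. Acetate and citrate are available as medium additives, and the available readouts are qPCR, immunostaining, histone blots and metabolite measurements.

A quick reading of a failed rescue would reject acetyl-CoA shortage even if it were the true cause. Acetate or citrate alone can prevent airway differentiation at 5 mM despite pH adjustment, possibly through feedback on FAO. Showing that acetyl-CoA rose would leave this bias intact. Evidence for the suppression is narrow and laboratories' findings vary, so each effect must be checked locally.

1. We will run vehicle, inhibitor, supplement and combination together in at least three independent cultures, with matched pH and sodium. Day 0 samples will establish normal marker induction by day 5.

2. We will examine the supplement-only group before any metabolite work. With mean log expression denoted V, I, S and B, respectively, the fraction rescued is (B − I)/(V − I). A perfect bypass should reach only about (S − I)/(V − I). If this ceiling is near zero, we will report the rescue as uninformative.

3. A suppressive supplement will be titrated down and the rescue repeated at a dose that spares differentiation. Only then will we confirm acetyl-CoA replenishment. No suitable dose may exist.

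4. With FAO intact, we will separately inhibit the citrate carrier SLC25A1 and ATP citrate lyase from the onset of differentiation. Unvalidated starting doses are 2 mM benzenetricarboxylate and 60 µM SB204990, respectively. Mature cells will be scored around day 10.

5. Restricting this route can reduce ciliation, but ACSS2 can compensate using acetate. Before accepting a null, we will verify depletion through histone acetylation and try knockdown of either target or the lyase inhibitor BMS-303141.

6. Impaired differentiation in healthy cells will be considered consistent with cytosolic shortage. Normal differentiation despite confirmed depletion will count against it and prompt examination of other FAO outputs, including protein glycosylation, whose causal role is unproven. Neither outcome tests mitochondrial acetyl-CoA.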